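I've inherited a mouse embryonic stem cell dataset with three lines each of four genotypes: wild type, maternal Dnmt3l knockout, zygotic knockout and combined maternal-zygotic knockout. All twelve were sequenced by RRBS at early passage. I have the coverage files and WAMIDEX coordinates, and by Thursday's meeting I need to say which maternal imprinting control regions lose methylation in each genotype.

A straight intersection is tempting, but WAMIDEX can split or shorten a real region, leaving most of its sequenced CpGs outside. I need to see the gaps and flanks first.

I'll test genome-wide, using minimums of 20 reads per line and 25 percentage points, with q ≤ 0.01. Next I'll draw each locus with 2 kb margins, keeping nonsignificant sites visible.

The maternal-only knockouts should guide my edges. Zygotic DNMT3L loss spares imprints but lowers methylation elsewhere, making the combined knockout less specific. If CpGs between intervals run near 50% in wild type and plunge in the maternal-only lines, I'll fuse the intervals. If such a run adjoins an end, I'll extend to its final consistent CpG. Only after looking will I call anything unassessable.

All twelve lines then get the same boundaries and a mean of 100 × methylated/total reads across every sufficiently covered site. Thursday's slides will show old and new scores and counts, with wild type expected near 50%. Few loci underpin this approach, so my edges remain provisional until checked against allele-specific data.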